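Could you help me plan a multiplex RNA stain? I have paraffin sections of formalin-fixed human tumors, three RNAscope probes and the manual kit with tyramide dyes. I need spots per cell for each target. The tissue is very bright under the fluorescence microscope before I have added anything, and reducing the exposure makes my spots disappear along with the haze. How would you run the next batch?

I would add a photobleach once AMP3 is washed off, just ahead of the first HRP reagent. At that stage the probes and amplifiers are assembled and hold up well enough to give countable spots. You might prefer to clear the haze during pretreatment, but bleaching then impairs staining, likely because alkali attacks the target RNA. Waiting until the end could destroy your dyes.

Follow the kit through amplification, including its own peroxide block, and rinse in PBS. Make fresh 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS. Leave the slides lying in it for 30 minutes, in a clear dish on a white lightbox. Wash thoroughly in sterile deionized water and then wash buffer. Resume with HRP, dye and blocker for each channel, then counterstain and mount.

How much signal survives has not been quantified, so start with PPIB and dapB on adjacent treated and untreated sections. At matched settings, you want less haze, similar PPIB counts and blank dapB. Should counts slip, bleach more briefly at the same stage.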